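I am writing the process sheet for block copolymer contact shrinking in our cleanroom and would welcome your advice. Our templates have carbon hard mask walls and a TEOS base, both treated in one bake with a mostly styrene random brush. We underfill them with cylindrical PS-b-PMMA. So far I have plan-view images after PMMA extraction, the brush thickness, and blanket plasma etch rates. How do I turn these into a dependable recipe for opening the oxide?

The customary recipe etches just long enough to remove the brush, which assumes that the cylinder reaches the bottom. It may stop tens of nanometers short. A mostly styrene brush can give you PS-wetting carbon while the TEOS remains PMMA-wetting. The base then acquires a separate PMMA coating, and the PS joined to that coating blocks the hole. Sparser grafting on oxide might explain the difference, but that is unconfirmed. I would build your sheet in six stages.

First, cut blanket samples of the carbon and the TEOS. Give half of each your exact brush bake and leave the rest bare.

Second, coat all of them with lamellar PS-b-PMMA at 1.25 L0, where L0 is its period, then anneal and examine them optically. When PS occupies the free surface, a PS-wetting sample develops islands and a PMMA-wetting sample develops holes. That surface preference fades in hot anneals, so let bare oxide show you what PMMA wetting looks like.

Third, make your prediction. If the walls prefer PS and the base prefers PMMA, expect a substantial plug. Modeling suggests that a neutral or PS-wetting base would largely eliminate it, but you would have to verify that in cross section. This guidance does not cover PMMA-wetting walls.

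Fourth, and most important, measure the residue by cross-sectional TEM after extraction. Plan views cannot supply this number. Require a repeat whenever geometry, fill or grafting changes.

Fifth, put a directional oxygen etch ahead of the fluorocarbon etch. Its duration is residue thickness divided by in-hole rate, plus overetch. Your blanket rates may not hold in narrow holes, so calibrate with a partly etched section, and check the remaining mask as well.

Sixth, strip the mask after transfer and inspect the oxide itself. Release the recipe once those holes are open and at the intended diameter.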